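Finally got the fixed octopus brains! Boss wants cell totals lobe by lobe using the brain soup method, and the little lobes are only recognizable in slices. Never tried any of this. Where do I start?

Start by practising the method (isotropic fractionation) on a spare optic lobe piece.

1. Confirm fixation history, then weigh and photograph each brain.
2. Keep one side intact and count it whole, since slicing and dissecting can lose nuclei even when you collect every piece.
3. Embed the other in agarose and vibratome at about 200 to 300 µm, keeping every slice.
4. Dissect lobes under a stereomicroscope using Young's Octopus vulgaris atlas. Include the outer rind, which holds most cell bodies.
5. Pool by lobe and grind in a glass homogenizer with 40 mM sodium citrate and 1% Triton X-100 until no fragments remain.
6. Add DAPI (about 1 µg/ml), record the volume, mix and count at least four hemocytometer aliquots. Multiply nuclei per ml by that volume.
7. For each brain, divide the intact total by the sliced total, leftovers included, and multiply each lobe's count by that factor. This assumes matching sides and equal proportional loss, so report raw counts too.

For lobes too small to dissect cleanly, use stereology on sections instead.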